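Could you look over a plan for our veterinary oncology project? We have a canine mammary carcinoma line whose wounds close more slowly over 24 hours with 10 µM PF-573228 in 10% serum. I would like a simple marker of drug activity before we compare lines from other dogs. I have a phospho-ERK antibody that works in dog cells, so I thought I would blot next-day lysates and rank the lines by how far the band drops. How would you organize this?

Your ranking assumes that the band will drop. In human Caco-2 cells, this inhibitor can increase phospho-ERK within an hour and keep it high through the next day, while FAK phosphorylation and movement decrease. A dog line behaving that way would be wrongly ranked as resistant. Findings elsewhere are mixed, including decreases and no change, so determine the direction in each line.

Make FAK-pY397 your marker of drug activity, with an antibody validated for dog. Collect lysates at one and 24 hours under your wound assay conditions, each beside its own vehicle control. Blot phosphorylated and total FAK and ERK throughout, and express each treated phospho/total ratio relative to vehicle. Use two-sided tests, with a pilot to choose replication.

Treat ERK as a separate outcome. If it reverses between harvests, sample the intervening hours and compare closure over them. If it rises, try a concentration series and an unrelated inhibitor or knockdown before invoking feedback, since that mechanism is unproven and 10 µM could have off-target effects.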